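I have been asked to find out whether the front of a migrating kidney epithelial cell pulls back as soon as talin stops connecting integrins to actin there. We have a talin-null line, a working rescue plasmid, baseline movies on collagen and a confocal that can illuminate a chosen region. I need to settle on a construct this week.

Most people would insert photocleavable PhoCl, but I cannot count on tension to make it release quickly, even under harsh light. I will use noncovalent AsLOV2-Zdk2, which holds talin-scale loads for minutes in darkness. Splitting after residue 447 gives head–mCherry–AsLOV2 and Zdk2–YPet–rod. I want the V416L variant, because slow rebinding keeps links open between pulses. Once the pair rescues our cells in darkness, I will pulse the front repeatedly at 458 nm, near 3 mW/cm², imaging only at 514 and 561 nm. An identically lit, light-insensitive control should stay spread.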